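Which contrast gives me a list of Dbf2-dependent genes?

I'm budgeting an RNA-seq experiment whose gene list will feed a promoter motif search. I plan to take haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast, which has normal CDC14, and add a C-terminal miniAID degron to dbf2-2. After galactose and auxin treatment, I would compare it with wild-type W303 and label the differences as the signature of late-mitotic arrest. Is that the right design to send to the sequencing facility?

You need a different strain before any contrast is possible. W303 dbf2-2 dbf20Δ does not survive that tag, at one repeat or three, even uninduced. Too little Cdc14 phosphatase being let out of the nucleolus is the main cause.

Add CDC14-TAB6-1 first to loosen Cdc14 anchoring, then integrate 3×miniAID-kanMX, select on G418 at 25°C and sequence both loci. This strain grows efficiently and stops proliferating on induction. Keep clones that, at 30°C, grow on glucose with or without auxin and on 2% raffinose plus 1% galactose, but fail when the latter contains 0.1–0.25 mM indoleacetic acid. Their untagged parent must grow there.

Sequence RNA from the tagged strain and that parent, both carrying CDC14-TAB6-1, in galactose with and without auxin. For each gene, subtract the parent's log fold change from the tagged strain's. A wild-type reference could fill your motif search with effects of deregulated Cdc14.

Drop the arrest label, since induced cells can exit mitosis and rebud. Choose the harvest time by western blot, and search for motifs in the resulting depletion-response list.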